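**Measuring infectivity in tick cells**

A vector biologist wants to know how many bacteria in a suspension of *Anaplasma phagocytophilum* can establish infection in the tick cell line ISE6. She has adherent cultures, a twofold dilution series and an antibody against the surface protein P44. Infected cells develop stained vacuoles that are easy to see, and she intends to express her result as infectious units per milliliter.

Most people would let the vacuoles grow large, then fix and count them. However, one vacuole represents one infectious unit only while none has emptied. Mature vacuoles expel their bacteria, disappearing from the count and seeding secondary vacuoles. In mammalian RF/6A cells, this begins at about 18 h and can leave titers severalfold too low.

The timing in tick cells is not established, so measure it first. Infect and wash a culture, then transfer supernatant onto fresh cells every hour. The earliest infectious sample marks the onset of release.

In the titration itself, add chloramphenicol to 105 µM about two hours before that onset, once vacuoles are countable, and keep it present until fixation. It stops the bacterial protein synthesis that release requires. Count vacuoles positive for P44 and DAPI. Multiply the mean per field by the well-to-field area ratio and the fold dilution, then divide by the inoculum volume in milliliters.

Confirm the block in this host by checking that vacuoles stay full, single-bacterium clusters are absent, and counts halve with each dilution.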